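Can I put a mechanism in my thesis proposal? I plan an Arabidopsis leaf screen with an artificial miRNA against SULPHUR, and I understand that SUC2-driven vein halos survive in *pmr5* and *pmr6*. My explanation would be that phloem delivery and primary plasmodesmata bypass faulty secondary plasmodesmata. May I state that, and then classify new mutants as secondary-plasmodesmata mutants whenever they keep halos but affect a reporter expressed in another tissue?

Both mutants do keep clear, diminished halos despite impaired movement. Your explanation is plausible but unproven, so you can neither assert it nor classify by it. Consider how bleaching comes about.

1. Let P be the miRNA level in producing tissue and R the level in receiving tissue. As a simple model, R = mP, where m summarises delivery by every route.
2. Tissue bleaches wherever R is high enough. Halos could therefore survive through a bypass, or because a partial fall in m is hard to see. A difference between reporters cannot separate these possibilities or identify a channel.
3. A screen needs colour to respond visibly to m. With the epidermal ATML1 promoter, bleaching requires entry into the mesophyll, and both mutants partly regreen.
4. Lower P also lowers R, so divide: m = R/P. A mesophyll/epidermis ratio below the parent's supports impaired movement even when total miRNA is low.

Present the bypass as a hypothesis, screen for partial regreening with ATML1, and measure that ratio before discarding low-abundance candidates.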